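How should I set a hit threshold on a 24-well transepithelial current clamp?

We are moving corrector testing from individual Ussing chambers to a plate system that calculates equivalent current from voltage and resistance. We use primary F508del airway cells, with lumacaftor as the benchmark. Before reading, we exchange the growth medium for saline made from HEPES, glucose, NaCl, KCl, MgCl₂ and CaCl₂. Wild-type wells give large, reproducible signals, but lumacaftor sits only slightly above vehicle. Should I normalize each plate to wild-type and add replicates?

Put phosphate in the apical and basolateral assay solutions before choosing any threshold. Your medium exchange removes it, and its earlier presence during culture does not protect the reading. Without it, expect to lose half or more of the lumacaftor-rescued current while wild-type holds steady. Normalizing preserves that bias, and extra replicates only measure the reduced signal more precisely. Equivalent current reflects the same epithelial transport, so the concern follows you onto plates.

Make the saline with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, removing enough KCl to offset 4.9 mM potassium. Prepare separate calcium and phosphate concentrates, bring the final mixture to pH 7.4 at 37°C, and inspect it for precipitate before dispensing.

Leave sodium on the apical side, or the benefit disappears. Use amiloride to silence sodium channels, and use sodium gluconate if you want a chloride gradient.

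Give every plate corrected, vehicle and wild-type wells in that same buffer. After stimulation, add CFTRinh-172 and call the drop in equivalent current I. This also captures activity present before forskolin, which matters if you later benchmark against triple therapy. Calculate 100 × I(corrected)/I(wild-type), and display vehicle on the same scale.

The supporting evidence is sparse and covers just one phosphate concentration, so devote a plate to checking it. Compare wells with and without phosphate at constant potassium, chloride and pH. The ratio of current with phosphate to current without it should be greater than one after correction and about one in wild-type. You can also spike pH-matched phosphate into the apical side of phosphate-free wells and read for about ten minutes. Finish with the inhibitor to distinguish CFTR from current carried by phosphate transport.

Set your threshold from the new vehicle and benchmark distributions. Mark earlier plates as phosphate-free and likely to understate rescue, and rerun any compounds you care about instead of scaling their scores.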